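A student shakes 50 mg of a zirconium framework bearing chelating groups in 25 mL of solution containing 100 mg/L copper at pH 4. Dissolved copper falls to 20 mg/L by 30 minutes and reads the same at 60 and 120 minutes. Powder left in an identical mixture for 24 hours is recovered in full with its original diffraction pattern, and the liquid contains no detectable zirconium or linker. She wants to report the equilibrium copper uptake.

**Question 1. When can a two-hour test overstate what a framework finally holds, and does that apply here?**

It can do so when the solid transforms in solution and gives back metal it bound earlier. Copper on ZIF-8 is a possible case, although results vary between laboratories and should be checked by following the concentration for a day. This student's framework keeps its structure and components for 24 hours in the test mixture, so that cause is absent. She can accept her plateau in the normal way.

**Question 2. What is the equilibrium uptake?**

She multiplies the fall in concentration by the solution volume and divides by the initial sorbent mass. This gives q = (100 − 20) mg/L × 0.025 L ÷ 0.050 g = 40 mg/g.

**Question 3. How should she report it?**

She should give 40 mg/g with its measurement uncertainty and no downward adjustment. She should also state the pH, temperature, contact time, starting concentration and 2 g/L dose. The value describes equilibrium under those conditions, while a maximum capacity would require an isotherm.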